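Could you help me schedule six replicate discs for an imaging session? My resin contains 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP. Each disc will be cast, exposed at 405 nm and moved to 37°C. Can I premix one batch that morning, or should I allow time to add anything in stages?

The ingredient that might dictate your timetable is the iodixanol, because anything so concentrated can interfere with a structure built from weak contacts. With ordinary collagen I, just 3% can block the fibril assembly that makes it gel on warming, until the additive is removed. Those gels have to be set first and soaked afterwards.

That difficulty arises only when setting depends on fibrils. In your resin, light activates LAP, which starts the covalent joining of thiols to norbornenes, and this formulation cures with 22% iodixanol already present.

Premix one batch that morning and cure all six discs alike, tuning the dose around 500 mJ/cm² as usual. You needn't schedule a separate addition.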